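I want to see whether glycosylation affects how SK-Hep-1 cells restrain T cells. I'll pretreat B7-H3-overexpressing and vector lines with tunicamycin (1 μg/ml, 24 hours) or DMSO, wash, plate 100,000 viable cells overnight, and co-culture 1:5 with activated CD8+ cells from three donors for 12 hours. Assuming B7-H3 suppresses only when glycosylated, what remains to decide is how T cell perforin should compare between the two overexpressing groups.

Let's follow the chain. With DMSO, glycosylated B7-H3 restrains the T cells and lowers perforin. Tunicamycin blocks new N-glycosylation, so over 24 hours it should deplete the functional form and ease that restraint.

Could we simply be poisoning the tumour cells? Tunicamycin does cause ER stress, but we wash and plate equal viable numbers, which removes the earlier losses. Delayed death would have to eliminate a substantial share of the cells to mimic the effect. Some is plausible, but the treated vector line should show it too, along with effects on other glycoproteins.

Could glycosylation recover? We have roughly 28 hours between washout and readout, so some may return. Erasing the difference would require the cells to clear a tightly binding inhibitor and rebuild most of their surface B7-H3 early in the co-culture. A narrowed difference is likelier, and a blot at that point would show how much has returned.

We should therefore expect higher T cell perforin with tunicamycin-treated overexpressing cells than with DMSO-treated ones, moving towards the vector level. A larger rise in the overexpressing pair than in the vector pair would tie that relief to B7-H3.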